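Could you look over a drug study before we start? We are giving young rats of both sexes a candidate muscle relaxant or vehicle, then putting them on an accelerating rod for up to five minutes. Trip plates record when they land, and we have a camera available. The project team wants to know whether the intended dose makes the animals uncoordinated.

Film the sessions and check whether your rats ever grip the rod and get carried all the way around. If they almost never do, the plate times will serve. Otherwise, a relaxant could bring falls forward just by cutting those rides short, and you might wrongly report incoordination. Ending runs at the first ride would hide that same drug effect.

For each run, log the first complete passive turn, the number of turns, and the fall or five-minute cutoff. Leave the rat in place throughout. Walking time runs to the first turn, or to the end if there is none. Subtract it from the total to get remaining time.

Compare all three times and the counts by treatment and sex, treating runs as repeated measures. The mean walking and remaining differences sum to the overall drug effect, so you can see where it arises.

A loss in walking is compatible with incoordination. A loss afterward, with fewer turns, points toward holding ability or motivation. Call walking spared only if its confidence interval rules out a meaningful loss, and measure grip before claiming weakness.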